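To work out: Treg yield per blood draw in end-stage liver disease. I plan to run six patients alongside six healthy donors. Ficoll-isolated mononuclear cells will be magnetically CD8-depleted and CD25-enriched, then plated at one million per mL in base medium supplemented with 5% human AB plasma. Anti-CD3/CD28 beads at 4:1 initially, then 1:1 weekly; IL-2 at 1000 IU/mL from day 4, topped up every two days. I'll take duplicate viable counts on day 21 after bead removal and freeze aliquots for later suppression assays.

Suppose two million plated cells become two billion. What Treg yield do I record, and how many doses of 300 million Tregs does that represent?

Record two billion total viable cells, a 1,000-fold expansion, with Treg yield and dose number undetermined. Dividing by 300 million gives 6.7, or six full doses, but that is a ceiling that requires at least 90% of the cells to be Tregs.

That purity is doubtful because this culture contains no rapamycin. Magnetic CD25 enrichment carries over activated conventional CD4 T cells, often a substantial minority. With strong bead stimulation and abundant IL-2, these can outgrow Tregs over three weeks. As a rough illustration, a 10% contaminant that manages three extra doublings ends up as nearly half of the culture. A viable count cannot distinguish the two. Patients may also start with more activated cells than healthy donors, so the error need not cancel between groups.

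I should add rapamycin, typically 100 nM, from the start to restrain conventional cells, accepting a lower total count. Sorting CD4-positive, CD25-high, CD127-low cells would also improve starting purity.

On days 0 and 21, I will stain for CD4, CD25, CD127 and FOXP3. Since activated conventional cells can express CD25 and FOXP3, I will confirm final purity by FOXP3 TSDR demethylation, allowing for donor sex. The later suppression assays will test function but cannot supply a Treg count.

Yield is then two billion multiplied by the verified Treg fraction, scaled up if only part of the draw was plated. A heavily contaminated culture would not qualify as doses at all.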